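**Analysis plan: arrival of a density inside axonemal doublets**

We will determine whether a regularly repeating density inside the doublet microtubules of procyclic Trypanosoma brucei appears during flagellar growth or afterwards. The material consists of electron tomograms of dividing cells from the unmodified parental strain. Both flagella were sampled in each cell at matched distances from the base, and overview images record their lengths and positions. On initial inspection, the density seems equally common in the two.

**Rationale.** Similarity between old and new flagella needs independent confirmation when it is seen through a C-terminal tag, which can abolish a late protein's preference for the old flagellum. Loss of the native 3′ untranslated region and altered protein contacts are the possible causes. Neither can operate in the parental strain, where we observe the structure directly. We will therefore interpret the paired comparison at face value.

**Scoring.** The flagellum with the more posterior basal body will be classed as new. A scorer unaware of that assignment will count densities and record the length of doublet that can be assessed. Poorly resolved segments will be excluded by the same criteria in both flagella.

**Calculation.** For each cell, we will divide densities per micrometre in the new flagellum by densities per micrometre in the old. We will display these ratios against new flagellum length and calculate a confidence interval with cells as the replicates.

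**Decision.** Ratios close to one throughout elongation will be reported as formation during assembly. A consistent deficit in new flagella will be reported as later formation.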